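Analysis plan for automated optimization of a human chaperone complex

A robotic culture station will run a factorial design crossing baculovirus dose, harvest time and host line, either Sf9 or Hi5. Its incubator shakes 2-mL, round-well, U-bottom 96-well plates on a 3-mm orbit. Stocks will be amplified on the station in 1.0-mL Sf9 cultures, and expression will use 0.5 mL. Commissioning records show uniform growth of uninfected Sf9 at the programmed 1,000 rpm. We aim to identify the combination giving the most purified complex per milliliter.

The station will be reprogrammed to 1,200 rpm for growth, transfection, amplification and expression before any yields are collected. The commissioned setting supplies only about 70% of that acceleration and was qualified on small, healthy cells. Settling velocity scales with diameter squared, so Hi5 and swollen, infected Sf9 can sink where uninfected Sf9 stay suspended. Because host, dose and harvest time all influence cell size, settling could pass for an effect of any factor in the design. Replication would not remove that bias.

The work will proceed in this order.

1. We will verify the orbit diameter and remove any programmed slowdown after infection. Plates will carry breathable seals and remain at 27 °C and about 70% relative humidity for no more than four days.
2. We will qualify 1,000, 1,200 and 1,400 rpm using Hi5 and visibly enlarged, infected Sf9 at their working volumes. This is necessary because the target derives from a single laboratory, with no established upper limit or estimate of the losses below it.
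3. An operator will inspect for sediment and sample the upper liquid immediately after shaking stops, without waiting for robotic transfer. A second sample will follow resuspension. An increase beyond counting error will be scored as settling.
4. We will retain 1,200 rpm if it leaves no sediment, maintains viability and keeps seals dry. Any alternative must meet the same criteria in both hosts.
5. Stock titers and reference yields will be compared with parallel flasks. A fluorescent infection marker will flag weak wells, and uneven stocks will receive a second amplification once suspension is confirmed.
6. We will then model yield against dose, time, host and their interactions, with run as a blocking factor. Unexplained scatter will prompt another settling check before it is attributed to the virus.

Any change of well shape or orbit, or a volume outside 0.5-1.0 mL, will require fresh qualification.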